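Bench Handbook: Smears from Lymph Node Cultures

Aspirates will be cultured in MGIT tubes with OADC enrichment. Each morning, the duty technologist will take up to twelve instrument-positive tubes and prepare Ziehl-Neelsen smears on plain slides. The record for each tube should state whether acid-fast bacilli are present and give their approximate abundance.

1. In the cabinet, spread a drop into a circle 1 cm wide and air-dry it. The enrichment supplies enough albumin, so add no adhesive.
2. Heat at 65°C for 2 hours. Maintain containment afterward, because fixation does not guarantee killing.
3. Apply UV-C to the uncovered, upward-facing smears. This step matters most: without it, counts are low and about a third of true positives are missed, while with it hardly any are. Start with 10 minutes at about 3.5 mW/cm² in a crosslinker, or at least 4 hours of the cabinet's germicidal light.
4. Stain normally, including a slide of uninoculated medium. Treated smears are hazy and can carry more debris, and the blank helps you recognize artifacts.
5. When first using a lamp, compare 100-field counts from two positive smears, one shielded by paper, since the best exposure can vary. Investigate dose and albumin if both come out clear.
6. Report from irradiated slides unless those paired counts show that heat already retains abundant bacilli.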